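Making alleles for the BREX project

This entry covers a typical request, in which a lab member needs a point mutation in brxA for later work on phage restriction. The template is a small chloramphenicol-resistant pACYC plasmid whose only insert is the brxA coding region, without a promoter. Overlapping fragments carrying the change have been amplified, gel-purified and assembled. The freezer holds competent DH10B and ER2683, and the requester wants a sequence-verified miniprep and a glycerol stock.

Rejecting DH10B on seeing the name BREX would give up a convenient host for no benefit. Host trouble can arise when a plasmid expresses a complete defence operon, because some strains then yield only inactivated copies, possibly through selection against the active system. This plasmid holds one promoterless gene and cannot produce that system, so routine cloning applies.

1. Transform the assembly into DH10B, because it takes up DNA efficiently and gives good plasmid preparations.
2. Recover the cells for about an hour so that they express resistance, then plate on 25 µg/mL chloramphenicol.
3. Miniprep a few colonies and sequence the plasmids. This confirms the substitution and excludes PCR errors or carried-over template.
4. Freeze a correct clone in DH10B, since nothing in this construct calls for a special host.

The choice needs revisiting only if the allele is later built into the full, expressed operon. That reaction should go directly into a strain known to keep the wild-type system intact and active.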